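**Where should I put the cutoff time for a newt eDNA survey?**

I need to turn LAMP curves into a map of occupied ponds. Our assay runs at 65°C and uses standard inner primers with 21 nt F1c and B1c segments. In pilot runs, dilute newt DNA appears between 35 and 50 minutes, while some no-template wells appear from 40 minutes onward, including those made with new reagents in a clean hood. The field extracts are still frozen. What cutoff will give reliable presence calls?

**Best answer**

No cutoff separates overlapping times, so improve the assay before thawing anything. Your inner primers may be generating the background. Cut both F1c and B1c back from their 5′ ends, making pairs near 17, 15-16, 14 and 12 nt (stem Tm roughly 57 down to 40°C). Such stems often run cleaner or faster at 65°C, though the best length varies. Compare replicate positives and blanks over 90 minutes, and keep the fastest of the cleanest pairs. Effects on sensitivity are uncertain, so set your cutoff afterward using pond-extract dilutions and about 20 negatives.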